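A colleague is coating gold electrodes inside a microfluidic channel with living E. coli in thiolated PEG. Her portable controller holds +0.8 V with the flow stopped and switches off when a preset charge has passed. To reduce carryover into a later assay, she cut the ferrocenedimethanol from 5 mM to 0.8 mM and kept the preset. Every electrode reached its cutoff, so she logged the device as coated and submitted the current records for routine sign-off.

These records do not establish that the electrodes are coated. The controller counts electrons whether or not they produce crosslinks. Bacteria probably convert oxidized mediator back to its reduced form, allowing it to cycle at the gold and run up the count. When oxidant arrives slowly, that competition can leave almost none for the PEG, and a later cutoff achieves little.

She should return to 5 mM and calibrate in the channel with cells present. The series should span 0.5–5 mM and 10–120 s, with an identical pause after each filling. With about 0.1% of the PEG fluorescently tagged, she can measure rinsed gels by confocal microscopy and graph thickness and cell number against charge, one curve per concentration. A curve that stays near zero calls for more mediator, and raising the voltage is unlikely to substitute.

On ITO, the boundary lies near 2 mM, but she must locate it afresh for gold in a channel. The automatic cutoff becomes useful once she has fixed a concentration comfortably above that boundary.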